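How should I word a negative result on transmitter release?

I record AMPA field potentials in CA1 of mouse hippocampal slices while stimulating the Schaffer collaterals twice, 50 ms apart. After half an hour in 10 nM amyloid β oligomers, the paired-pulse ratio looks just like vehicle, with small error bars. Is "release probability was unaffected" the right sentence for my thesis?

Best answer: Write "the paired-pulse ratio (PPR) was unchanged, which does not exclude altered release." Doses like yours can increase release, while around 400 nM can reduce it.

To find out, compare FM1-43 unloading or pHluorin signals between treated and vehicle preparations. Both bypass the postsynaptic receptors that PPR depends on, so favor imaging if the two disagree.

Those receptors might mislead you. If the first pulse normally desensitizes them and shrinks the second response, oligomers that desensitize them at rest would push PPR upward, hiding the fall caused by greater release. Small error bars cannot exclude that bias. The idea is unreplicated, though, and labs disagree on whether desensitization normally lowers PPR, so check your own slices.

For supporting evidence, block desensitization with 100 µM cyclothiazide in both groups, matching solvent and timing. Wait at least 10 minutes, record pairs at several intervals including 25 and 50 ms, and repeat 30 minutes after adding oligomers or vehicle. Lower PPR with a larger first response supports increased release. Cyclothiazide can itself alter release, so measure its effect against time-matched slices without it.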